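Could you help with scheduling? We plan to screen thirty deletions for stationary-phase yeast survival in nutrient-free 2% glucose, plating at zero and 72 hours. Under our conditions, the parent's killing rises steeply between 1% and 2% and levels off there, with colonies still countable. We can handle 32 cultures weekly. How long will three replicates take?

Negatives from a single dose make me pause, since surplus stimulus can swamp partial protection. In mice, intense nerve stimulation can make dopamine release seem indifferent to an injected receptor blocker, possibly for that reason. Likewise, in yeast whose killing plateaus near 10 mM glucose, using 2% (110 mM) can hide three logs of rescue, so you would need a second dose and twice the cultures.

That requires glucose well beyond what full killing takes, however. Your parent only reaches its plateau at 2%, so you are already at the right screening dose. Allow three weeks, each with fresh cultures of all thirty deletions and two parent controls, all at 2%.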